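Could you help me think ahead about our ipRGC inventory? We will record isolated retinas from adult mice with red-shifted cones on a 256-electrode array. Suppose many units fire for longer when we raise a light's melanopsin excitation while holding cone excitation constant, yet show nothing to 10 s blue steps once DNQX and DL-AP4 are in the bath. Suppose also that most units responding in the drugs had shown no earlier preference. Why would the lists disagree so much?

These two tests can pick out nearly separate populations, with blockade alone missing some two thirds of the candidates. Many of the additional responses depend on melanopsin, but the reason for the split is unsettled. Blockade may favour M1 cells, while weaker currents in other subtypes may only adjust synaptically driven firing. The extra units could instead be receiving melanopsin signals from other cells. Your two lists cannot distinguish those explanations.

I would keep the cone-matched comparison ahead of the drugs and label a unit a putative ipRGC if it appears on either list. Show both lists, since keeping only their overlap throws away nearly everything. Include melanopsin knockouts to expose rod and cone artefacts, as sparse evidence suggests that about a third of either list could be spurious.

The pattern isn't consistent across labs, so verify it in your first few retinas. Shuffle the high and low labels, and add 60 s steps in the drugs. Drop the comparison if its unique units are at chance, switch to longer steps if those recover most, and otherwise retain both tests.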